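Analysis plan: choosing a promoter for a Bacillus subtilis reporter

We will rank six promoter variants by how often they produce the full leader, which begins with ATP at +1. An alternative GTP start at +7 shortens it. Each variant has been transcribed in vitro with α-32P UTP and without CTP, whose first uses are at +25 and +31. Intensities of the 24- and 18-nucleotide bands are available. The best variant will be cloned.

A missing nucleotide stops polymerase imperfectly, and escaping chains collect at the next position requiring it. Here, escape from the first stop turns +7 RNA into a 24-mer, the length expected from +1. Ranking raw intensities could therefore select a promoter that makes little full leader.

Each variant will first be assayed under matching conditions with γ-32P GTP, which tags the 5′ ends of +7 RNA. We will omit phosphatase, include inactive-enzyme controls, and test γ-32P ATP separately. The γ-GTP 24-mer/18-mer ratio defines r.

From the body-labeled data, S will be the 18-mer intensity per labeled phosphate and L the 24-mer intensity. We will compute D = S(1 + r) and U = (L − rSn)/m, where n and m are the labeled phosphate counts of the read-through and +1 products. Ranking will use U/(U + D), assuming comparable turnover and negligible passage beyond +31.

Variants lacking 5′-end data will remain unranked, with an interval from zero to their apparent share. The chosen promoter will be checked in cells, where additional factors may alter initiation.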